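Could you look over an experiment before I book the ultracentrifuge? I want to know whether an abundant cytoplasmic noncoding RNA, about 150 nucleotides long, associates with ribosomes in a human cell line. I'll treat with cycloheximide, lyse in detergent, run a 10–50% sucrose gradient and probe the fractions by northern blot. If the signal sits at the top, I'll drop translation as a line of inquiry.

Your cells go into detergent unfixed, so a signal at the top would not justify dropping the idea. A small RNA that associates with ribosomes in human cells can still run as a single light peak.

Run your gradient, and keep that preparation if the RNA travels with ribosomes. If it stays light, try fixation first.

1. Treat intact cells with 0, 0.5, 1 and 2% methanol-free formaldehyde for 10 minutes at room temperature. Include the top dose, since retention can keep rising well beyond customary concentrations.
2. Quench with 100 mM glycine, wash, lyse with detergent and sonication, and record the yield. Accept wider absorbance peaks, but reject doses that lyse poorly.
3. Measure the share at 40S or heavier for your RNA and an unrelated cytoplasmic small RNA of similar abundance.

Equal shifts in both suggest bystander capture and call for less formaldehyde. If neither moves, make no claim of association. If yours alone moves, adopt the lowest dose with near-maximal retention, then confirm in unfixed cells by blotting an aptamer-tagged RNA pulldown for ribosomal proteins beside an aptamer-only control.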